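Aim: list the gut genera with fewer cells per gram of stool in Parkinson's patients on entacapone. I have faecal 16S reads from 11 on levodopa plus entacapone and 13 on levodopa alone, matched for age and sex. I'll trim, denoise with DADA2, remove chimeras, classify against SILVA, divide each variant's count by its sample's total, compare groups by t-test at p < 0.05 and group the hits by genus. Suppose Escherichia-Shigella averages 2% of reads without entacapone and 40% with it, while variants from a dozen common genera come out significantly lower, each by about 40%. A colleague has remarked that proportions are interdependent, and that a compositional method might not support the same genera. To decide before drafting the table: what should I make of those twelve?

I want cells per gram, so I'll follow the cells. Extraction misses some that lyse poorly, and PCR overcounts those with many 16S copies, including Escherichia. Those biases are broadly shared between groups. But library pooling and division by each sample's total discard the bacterial load altogether.

How much could that matter? If Escherichia-Shigella rises from 2% to 40%, everything else shrinks from 98% to 60% of reads. A genus whose cell count never changed would fall to 60/98 of its former share, a drop of 39%. That is essentially the whole observed effect.

Could the drop still be real? Yes, if total 16S copies per gram stayed constant and the bloom displaced its neighbours. If the total rose about 1.6-fold, they lost nothing. Both cases give identical reads. A log-ratio method would probably drop most of the twelve, but it cannot recover the load either.

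So I wouldn't list them as depleted, since their uniform fall is just what the bloom alone predicts. I'd report the relative expansion of Escherichia-Shigella and check whether the twelve differ once its reads are excluded. For the intended table, I need flow counts, 16S qPCR or a spike-in on weighed stool, allowing for copy number and water content.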